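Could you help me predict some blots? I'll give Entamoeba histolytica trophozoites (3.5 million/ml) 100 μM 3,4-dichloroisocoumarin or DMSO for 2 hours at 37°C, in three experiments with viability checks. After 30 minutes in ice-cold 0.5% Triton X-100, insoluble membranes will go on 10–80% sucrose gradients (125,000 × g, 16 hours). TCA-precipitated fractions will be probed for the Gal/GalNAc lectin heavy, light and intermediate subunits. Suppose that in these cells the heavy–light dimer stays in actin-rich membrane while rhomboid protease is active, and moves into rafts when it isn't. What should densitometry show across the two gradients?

Apart from rhomboid activity, the main difference between your two samples is everything else dichloroisocoumarin reacts with. It inhibits other serine proteases and esterases, and DMSO doesn't control for that. To spoil the prediction, though, an off-target effect would have to block or reverse the dimer's movement, or change membrane buoyancy generally. With viable cells, and rhomboid inactivity sufficient to move the dimer as you suppose, there is no particular reason to expect that. The intermediate subunit helps here, since it is GPI-anchored and normally raft-resident, so a wholesale density change would move it too. Specificity limits what the drug alone can prove about mechanism, but is unlikely to alter the pattern.

I would also ask whether recovery really cancels between gradients. You discard the Triton-soluble material, and TCA recovery can differ between light and syrupy fractions, so protein changing position may also change in apparent amount. However, both rafts and actin-associated membrane survive cold Triton, so the starting and final pools are both loaded. Moderate recovery differences could change the apparent size of the shift, but would not reverse it. Dilute the dense fractions before precipitation and express each band as a percentage of that subunit's total across its own gradient.

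In the DMSO gradient, you should see the heavy and light subunits peaking together in the dense, actin-rich fractions towards the bottom. After inhibitor treatment, both should lose signal there and gain it in the lighter raft fractions, overlapping the intermediate subunit. The intermediate subunit should peak in those buoyant fractions in both gradients, with little change. Some heavy and light signal will probably remain in the dense region because inhibition and relocation need not be complete, so look for a clear, parallel shift in their percentages across the three experiments.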